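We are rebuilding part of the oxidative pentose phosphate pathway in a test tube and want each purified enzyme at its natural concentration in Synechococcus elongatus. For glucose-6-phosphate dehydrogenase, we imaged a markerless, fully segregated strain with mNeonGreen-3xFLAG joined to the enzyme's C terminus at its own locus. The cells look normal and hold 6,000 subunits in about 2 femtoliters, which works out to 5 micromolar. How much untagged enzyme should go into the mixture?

Double the count before turning it into a recipe. In S. elongatus, expect a protein carrying this tag to be about half as abundant as its untagged form. Clean editing and a central metabolic role do not protect it, so 5 micromolar would probably reproduce a depleted cell.

Natural abundance equals tagged abundance divided by r, the fraction remaining after tagging. With r = 0.5, you have 12,000 subunits per cell, so start at about 10 micromolar subunits.

Support for this default is thin, and some proteins may be unaffected. Try mixtures at 5 and 15 micromolar as well. If your conclusions change across that range, determine r directly. Grow about four cultures each of tagged and wild-type cells under the same conditions, quantify their shared native peptides by whole-cell mass spectrometry, and normalize to the bulk proteome.

Blot for free fluorophore too, since it would exaggerate the imaging count. Do not take a normal ratio to a binding partner as reassurance, because both proteins can decline together.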